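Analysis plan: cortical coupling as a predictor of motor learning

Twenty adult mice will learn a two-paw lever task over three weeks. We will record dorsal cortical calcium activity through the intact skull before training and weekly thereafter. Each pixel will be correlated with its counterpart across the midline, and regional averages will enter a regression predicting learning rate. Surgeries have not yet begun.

Because each predictor requires two unobstructed sites, windows will consist of NOA61 under glass, UV-cured only after all bubbles are removed. Self-hardening cyanoacrylate or methacrylate could leave permanent gaps, making regional averages represent different tissue in different animals. Bone will receive no pretreatment, since EDTA brings no demonstrated benefit and urea/detergent transparency usually fades.

As this preparation has not worked equally well everywhere, we will measure obscured area divided by window area at surgery and weekly. Hidden pixels and their opposite partners will be dropped before averaging and fitting the regression.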